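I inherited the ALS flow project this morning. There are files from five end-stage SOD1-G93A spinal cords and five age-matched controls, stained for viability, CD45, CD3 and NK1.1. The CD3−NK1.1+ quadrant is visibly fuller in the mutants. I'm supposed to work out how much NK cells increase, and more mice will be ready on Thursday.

I need to know who occupies that quadrant. Microglia in these cords can be NK1.1-positive, and their increased Klrb1c suggests they make the protein, so better blocking won't settle it. Keeping only CD45-high events won't either, since F4/80+ myeloid cells there can also be positive. These files can't even establish more innate lymphocytes.

On Thursday I'll add CX3CR1 and F4/80, set myeloid cells aside first, and count CD3−NK1.1+NKp46+CD49b+ cells. Other groups' findings differ, so I'll also backgate the old quadrant onto CD45 versus CX3CR1 to see what ours contains.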